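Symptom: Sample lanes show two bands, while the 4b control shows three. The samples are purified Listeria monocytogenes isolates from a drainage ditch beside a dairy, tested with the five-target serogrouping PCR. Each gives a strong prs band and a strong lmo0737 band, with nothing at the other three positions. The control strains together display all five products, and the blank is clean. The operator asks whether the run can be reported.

The bands in this assay report marker genes, which a strain can gain or lose while keeping its antigens. This matters when the two bands are prs and LMOf2365_2059. That pair ordinarily means 1/2b, 3b or 7, but it is also produced by 4b strains of ST782, which lack LMOf2365_1900, and by 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both turn up in surface water. Rerunning the reaction would reproduce the pattern, so such isolates need core-genome typing or complete O and H serology.

Check: Identify the band that accompanies prs. Here it is lmo0737, and LMOf2365_2059 is absent from every sample. Both misleading groups carry LMOf2365_2059 and lack lmo0737, so these isolates belong to neither. The controls also show that all five targets can amplify.

Action: Accept the run and apply the standard key. Two bands are the normal result for serogroup IIa, which comprises 1/2a and the uncommon 3a. Report that serogroup as a PCR result. The ditch origin alone gives no reason for extra work.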